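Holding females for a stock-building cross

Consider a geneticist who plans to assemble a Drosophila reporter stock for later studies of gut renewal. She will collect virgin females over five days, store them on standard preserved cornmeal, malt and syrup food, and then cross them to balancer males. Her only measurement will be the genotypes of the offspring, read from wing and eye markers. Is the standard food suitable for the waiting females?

It is. On one facility's food of this type, vials of virgin females repeatedly develop a mucous film, which is suspected of speeding gut cell renewal. That matters when the stored females are themselves measured, as in a comparison with mated flies. Here they only supply chromosomes. Whatever produces the film, and whatever it does to a mother's intestine, the markers still show which chromosomes each offspring inherited. The geneticist should hold her virgins on standard food and set up the cross as usual.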